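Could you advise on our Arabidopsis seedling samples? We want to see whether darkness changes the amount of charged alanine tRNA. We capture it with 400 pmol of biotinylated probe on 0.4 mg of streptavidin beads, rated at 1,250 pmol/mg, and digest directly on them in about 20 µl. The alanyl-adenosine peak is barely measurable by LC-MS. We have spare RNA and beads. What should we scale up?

Scale up the RNA, trying twice as much in both light and dark samples. Keep your beads at 1.25 × probe ÷ capacity, which is the 0.4 mg you already use. Further beads capture little more, and doubling them in so little liquid can cost over half your peak, perhaps because digestion suffers. This effect is not established across bead types, so run one extract with 0.2, 0.4 and 0.8 mg in triplicate. Use the lowest mass that gives close to the best signal throughout the experiment.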